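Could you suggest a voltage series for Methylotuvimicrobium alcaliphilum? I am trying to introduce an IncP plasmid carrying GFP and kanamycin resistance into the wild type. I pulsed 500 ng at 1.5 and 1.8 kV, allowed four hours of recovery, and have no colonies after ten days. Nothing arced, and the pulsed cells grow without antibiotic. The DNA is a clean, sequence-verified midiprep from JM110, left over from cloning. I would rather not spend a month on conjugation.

The detail that matters is JM110. That host lacks both Dam and Dcm methylation. Unmethylated DNA helps in many bacteria, but in M. alcaliphilum it can abolish transformation, so a voltage series with this midiprep may only give you more empty plates. The methyl groups may protect sites the recipient would otherwise cut, although that is unproven.

1. Remake the plasmid in a Dam⁺ Dcm⁺ host such as TOP10 or DH10B before changing anything else. Avoid INV110, which also lacks both marks, and BL21, which lacks Dcm.

2. Prepare a vector known to replicate in your recipient from the same host. Pulse it alongside your construct and a no-DNA control. If only the known vector gives colonies, suspect the GFP construct or its preparation.

3. Keep the DNA source fixed while comparing wash buffers, voltages and recovery times. Overnight recovery without antibiotic is a reasonable first guess, to be tested against shorter and longer periods.

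4. Run each condition about three times. Calculate efficiency as colonies / (micrograms of DNA × fraction plated). With 500 ng and one fifth of the recovery plated, you would divide the count by 0.1. Confirm transformants by PCR.

5. If establishment remains poor, consider a recipient cured of its native plasmid, which appears to compete with IncP vectors. Curing can improve conjugation yields roughly a hundredfold, so mating into the wild type may not rescue you. A benefit for electroporation is only inferred.

The evidence on host choice is narrow. Other genetic differences between hosts could contribute, it is unknown whether Dcm alone suffices, and much of the strain advice rests on genotype. You can check it in your own cells by pulsing equal amounts of the old and new preparations side by side. Do not assume the answer carries over to another methanotroph.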